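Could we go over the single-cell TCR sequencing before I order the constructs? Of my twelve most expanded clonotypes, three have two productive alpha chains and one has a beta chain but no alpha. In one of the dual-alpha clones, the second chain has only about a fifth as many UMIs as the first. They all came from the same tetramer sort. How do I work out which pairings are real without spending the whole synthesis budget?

Recheck the per-cell data, then test both alphas wherever the ambiguity survives. Dual productive alphas are common, and usually only one confers the specificity. A fifth as many UMIs is not enough to dismiss a chain.

1. Check that both alphas recur with the same beta across many cells. An alpha found in only a few cells, or also in unrelated clones, suggests doublets or ambient RNA.
2. For the missing alpha, suspect dropout. Search the unfiltered contigs and other clonotypes for the identical beta nucleotide sequence. Failing that, try targeted alpha amplification from leftover barcoded cDNA, or shelve the clone.
3. Order chains as separate variable-region fragments for vectors carrying the constant regions, so each beta is bought once. Eight straightforward clones and three dual-alpha clones need at most 11 betas and 14 alphas, giving 14 pairings.
4. Cotransfect each pair with the CD3 subunits and CD8 into 293T cells, then stain with your sorting tetramer and an irrelevant one at 48 hours. Surface CD3 shows assembly, while specific tetramer binding identifies the right alpha.
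5. Confirm binders, and retest negatives, by peptide-induced CD69 in CD8-positive, TCR-knockout Jurkats.

If money is tighter still, order the dominant alphas first and buy the second only where the first fails. That saves up to three fragments but risks another ordering round.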